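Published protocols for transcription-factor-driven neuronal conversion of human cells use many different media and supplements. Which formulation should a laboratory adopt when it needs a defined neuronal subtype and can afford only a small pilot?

Adopt the medium from the best-replicated protocol that matches your starting cell, transcription factors and target subtype, and keep it unchanged as your reference. No formulation is best for everything. The factors largely set the subtype, but the medium can change its yield severalfold without changing total neuron numbers.

If there is no close match, I would use 1:1 DMEM/F12 and Neurobasal with 1% N2, 2% B27, GlutaMAX, BDNF and GDNF (10 to 20 ng/mL each), ascorbate (200 µM) and db-cAMP (0.5 mM). Plate on polyornithine/laminin and half-change every two to three days, including 1 to 2 µg/mL doxycycline for inducible vectors.

A small pilot needs only three conditions.

1. Run the reference medium alone to establish a baseline.
2. Add conversion enhancers for the first two weeks, typically CHIR99021 (2 µM), SB431542 (10 µM) and LDN193189 (0.1 to 0.5 µM). These help most with fibroblasts. If the reference already contains them, test omitting them.
3. Add subtype cues to whichever of those better suits your starting cell. Try SHH and FGF8b (about 100 ng/mL each) for dopamine neurons, or retinoic acid and SAG (0.5 to 1 µM each) for motor neurons.

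Use three wells per condition in a 96-well plate, plus untransduced controls, with the same cell and virus batches throughout. At three to four weeks, stain for MAP2 and two subtype markers that you did not overexpress. Choose by the number of correct neurons per cell plated, because percentages can rise simply through other cells dying. Repeat the winner once independently before buying in bulk, and take the cheaper medium if results are close.

For dopamine neurons from glial progenitors, start with Neurobasal/B27 and growth factors, without enhancers or valproate, because CHIR99021 and the common NDiff227 base both lower TH yield. From adult fibroblasts, use 1:1 DMEM/F12 and Neurobasal with N2, growth factors, the enhancers and Noggin, but no valproate. The best base is less certain, so confirm it on your line.

For NGN2-induced excitatory neurons from iPSCs, Neurobasal/B27 with BDNF and NT-3 is usually enough. For electrophysiology, move to BrainPhys after conversion and consider astrocyte co-culture. If every condition gives neurons of the wrong subtype, revisit factor choice, delivery and the base medium before buying more supplements.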